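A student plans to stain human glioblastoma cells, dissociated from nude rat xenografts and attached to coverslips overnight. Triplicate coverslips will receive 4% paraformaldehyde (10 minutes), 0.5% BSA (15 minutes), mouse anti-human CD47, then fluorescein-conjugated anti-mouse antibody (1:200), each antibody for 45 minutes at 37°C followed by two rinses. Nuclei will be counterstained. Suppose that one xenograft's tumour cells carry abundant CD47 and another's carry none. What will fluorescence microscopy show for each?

Indirect immunofluorescence uses an unlabelled primary antibody to find the antigen and a fluorescent secondary to reveal where the primary has bound. CD47 is a plasma membrane protein with an exposed extracellular domain. Brief paraformaldehyde fixation generally preserves it, and no permeabilisation is needed to reach it. Overnight attachment also gives cells time to replace surface protein lost during dissociation.

Could the secondary stick directly to fixed cells and imitate CD47? To confuse the result, it would have to bind nearly as strongly as the specific stain. That is unlikely with BSA blocking, an ordinary 1:200 dilution and rinsing, and glioblastoma cells generally lack the Fc receptors that capture antibodies. Both samples receive the same treatment, so weak sticking would add a similar faint background to each. A secondary-only coverslip would show that level.

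**The CD47-rich xenograft will show clear green fluorescence over the tumour cell surfaces**, often brightest at the edges and along processes, and sometimes patchy or finely punctate. Counterstained nuclei will lie within these green outlines.

**The CD47-negative xenograft will show counterstained nuclei with little or no green signal**, and no distinct membrane pattern on the tumour cells. Any rat cells carried over should not be specifically labelled by a human-specific primary.

At identical exposure settings, the difference should be obvious across all three coverslips from each tumour.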